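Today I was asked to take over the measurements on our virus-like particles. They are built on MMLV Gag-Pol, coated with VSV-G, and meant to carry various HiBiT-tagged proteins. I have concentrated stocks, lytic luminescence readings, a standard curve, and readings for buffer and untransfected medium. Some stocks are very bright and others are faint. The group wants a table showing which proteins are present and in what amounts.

Normally I would subtract the medium and assign the remainder to the tag, but neither of my blanks has any particles in it. Particles of this kind can light up the lytic assay with no tag at all. For a bright stock that might be a trivial error, whereas for a faint one I could be tabulating a protein that isn't there. Weak complementation of LgBiT by viral peptides might explain the effect, but that is unproven, and I can't assume its size in our hands.

What I need most, then, is untagged particles. I'll make about three independent preparations alongside fresh tagged ones, ideally with the same cargo lacking HiBiT, and concentrate everything the same way. Next I'll run a p30 ELISA so that I know the particle inputs without relying on the tag.

Both kinds will go on a single plate, undiluted and diluted tenfold and a hundredfold, with buffer and standards. After taking buffer off every reading, I'll use points in the linear range to get S = T − U × (Pt/Pu). Here T is the tagged reading, U is the untagged reading, and Pt/Pu is the ratio of tagged to untagged particle input.

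A protein earns a number from the standard curve only when S is greater than three standard deviations of the untagged preparations at that input. The rest get the entry "undetected above particle background." If a stock is around a hundred times brighter than its control, the correction is only about one percent.

I mustn't be reassured by neat replicates or proportional dilution, since background can deliver both. I'll immunoblot the marginal positives. If the group later wants to call anything packaged, I'll need protease protection or fractionation, with untagged particles treated in parallel, because background arising inside a particle could be protected too.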